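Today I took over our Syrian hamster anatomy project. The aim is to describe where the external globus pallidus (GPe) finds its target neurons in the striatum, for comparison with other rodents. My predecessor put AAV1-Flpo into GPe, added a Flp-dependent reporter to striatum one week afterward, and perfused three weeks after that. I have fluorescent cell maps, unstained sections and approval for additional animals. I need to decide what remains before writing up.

Forward and backward transport leave different spatial patterns wherever incoming terminals and outgoing neurons are arranged differently. AAV1 can take either route between GPe and striatum, so fluorescence alone doesn't identify a target cell, but the population's layout can reveal the main route.

I shouldn't simply bet on the bigger projection. In rats, the striatal output to GPe is huge, yet AAV1-Flpo at 7 × 10^12 vg/mL seems to mark chiefly the cells receiving GPe input. Reports from different groups are inconsistent, so I have to establish this for hamsters myself.

My first and most important job is finding a feature that separates the routes. Rat GPe boutons concentrate in matrix, while GPe-projecting somata are as dense in striosomes as outside them. To see whether hamsters share that arrangement, I'll place 5% FluoroGold at the original GPe site in new animals and allow at least four days. Separately, I'll trace GPe axons and look for VGAT in their boutons, using VGluT1 and VGluT2 to exclude cortical and thalamic fibers. Should the two distributions coincide, I'll need another feature.

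Second, I'll stain for mu-opioid receptor and match every sampled striosome to an equally large piece of adjoining matrix. In the viral tissue, both must fall where the reporter reached.

Third, I'll compute matrix/(matrix + striosome) from the counts, hamster by hamster. Agreement between virus and FluoroGold would point to retrograde uptake. A large departure toward the bouton distribution would favor transsynaptic labeling.

Fourth, I'll take the pessimistic view that all labeled striosomal cells are retrograde. Contamination is then roughly (1 − viral fraction)/(1 − tracer fraction) at most, provided retrograde AAV1 picks cells as FluoroGold does and the reporter performs equally in each compartment. I'll also confirm that the same capsid, carrying a constitutive reporter, can label striosomes.

Even with a favorable outcome, I'll write "putative recipients" until optogenetic recordings demonstrate the connections.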